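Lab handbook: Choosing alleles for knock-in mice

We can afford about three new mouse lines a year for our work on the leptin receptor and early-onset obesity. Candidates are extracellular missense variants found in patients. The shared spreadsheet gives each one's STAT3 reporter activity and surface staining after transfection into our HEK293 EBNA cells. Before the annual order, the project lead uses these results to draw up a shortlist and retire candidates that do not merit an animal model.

1. **Keep apparently normal alleles under consideration.** Production cells can make a defective receptor signal and reach the surface normally, perhaps by folding it better. Shortlisting straight from the spreadsheet could discard an allele worth modelling.
2. **Retest them in a hypothalamic line and an unrelated non-production line.** The first approximates the affected tissue, and the second guards against its peculiarities.
3. **Run wild type, empty vector, benign, binding-defective and, if available, mild folding controls.** Binding mutants fail even in permissive cells. A host that passes the folding mutant cannot justify retiring anything.
4. **Match constructs, timing and readouts, including staining, and keep DNA below saturation.** Evidence for masking is thin, and matching lets you distinguish host effects from assay effects.
5. **Calculate (variant − empty vector)/(wild type − empty vector) from transfection-corrected readings.** Use each host's own controls for cutoffs, because response ranges differ.
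6. **Then choose the mice.** Alleles failing in both new hosts join the shortlist, whatever the spreadsheet says. Retire only those passing in both. Hold the rest for glycan maturation and surface-to-total comparisons, since they may have tissue-dependent defects.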